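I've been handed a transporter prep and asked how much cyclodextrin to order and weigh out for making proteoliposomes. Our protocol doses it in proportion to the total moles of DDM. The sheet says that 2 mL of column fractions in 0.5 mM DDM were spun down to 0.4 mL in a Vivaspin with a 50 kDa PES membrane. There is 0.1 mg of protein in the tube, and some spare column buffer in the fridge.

My dose depends on what stayed behind. Micelles of 70 kDa suggest complete retention, giving 1.0 µmol, but retention depends on the device and starting concentration. Dilute DDM passes through 50 kDa PES, although it accumulates over 50 kDa cellulose or 30 kDa PES.

I'll use final = initial × [1 + cf × (n − 1)], with fold concentration n = 5 and retention factor cf near zero. That leaves 0.2 µmol free, plus bound DDM, probably under 0.4 µmol. The factor is thinly tested, so I'll spin and assay spare buffer, and assay the sample, before dosing.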